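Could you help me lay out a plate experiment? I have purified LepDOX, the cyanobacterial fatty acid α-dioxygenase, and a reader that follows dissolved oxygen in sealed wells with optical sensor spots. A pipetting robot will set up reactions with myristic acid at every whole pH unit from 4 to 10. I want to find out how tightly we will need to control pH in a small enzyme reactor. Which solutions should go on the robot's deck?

Most people would first load a universal buffer adjusted to seven pH values, so that every well has the same ingredients. That can make this enzyme seem to need very tight pH control. In Davies universal buffer, purified LepDOX and its relative CalDOX show activity only at pH 7, at about a tenth of the rate in Tris. In suitable single buffers, they stay near maximal from pH 6 to 9. Scaling to the best well won't help, because it cancels only a loss that is proportionally equal at every pH.

Leave phosphate off the deck too. Both enzymes are much less active in 0.1 M sodium phosphate than in acetate at pH 6 or Tris at pH 7.

1. Prepare reservoirs that give 0.1 M sodium acetate at pH 4, 5 and 6, 0.1 M Tris–HCl at pH 7, 8 and 9, and 0.1 M glycine–NaOH at pH 9 and 10.
2. Measure the pH of a spare portion of each complete mixture. This matters most for acetate at pH 6 and Tris at pH 7, which buffer weakly.
3. Give each reaction the same amount of enzyme, 2 mM myristic acid and 1% (v/v) Triton X-100. Record initial oxygen consumption at 25 °C.
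4. Plot rate against measured pH, with one series per buffer. Keep both pH 9 points, since a gap at the same measured pH is a buffer effect that averaging would hide.
5. Interpret the curve as a property of the whole reaction. Expect little activity at pH 4–5, and remember that fatty acids are less soluble when protonated, so the substrate also shapes the profile.

Program the robot for those eight conditions, use Tris–HCl at pH 7 for routine activity checks, and take the reactor's working pH range from that plate.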